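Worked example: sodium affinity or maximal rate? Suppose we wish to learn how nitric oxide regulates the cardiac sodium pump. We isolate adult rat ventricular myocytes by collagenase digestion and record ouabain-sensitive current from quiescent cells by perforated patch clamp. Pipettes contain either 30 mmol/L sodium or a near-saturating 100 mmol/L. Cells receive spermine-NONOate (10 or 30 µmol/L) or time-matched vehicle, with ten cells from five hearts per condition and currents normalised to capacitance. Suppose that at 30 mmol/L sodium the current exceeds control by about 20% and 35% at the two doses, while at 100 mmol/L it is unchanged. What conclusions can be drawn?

I start with what each mechanism predicts. More active pumps or faster maximal turnover should raise the current at both sodium concentrations. Higher sodium affinity should raise it below saturation and do little at 100 mmol/L, which is the pattern here.

My first question is whether 30 mmol/L leaves enough room for a 35% rise. The control current would have to be no more than about 74% of maximum. With a rough half-activation value of 15–20 mmol/L and a Hill coefficient of two, I get 70–80%, which looks tight. However, the pump keeps exporting sodium while the perforated patch replenishes it slowly, so the concentration at the membrane is probably below that in the pipette. At 20 mmol/L, activation would be roughly 50–65%, leaving ample room. The ratio of the two control currents checks this directly. The same imperfect control means I would not calculate an affinity constant from these two points.

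I also wonder whether nitric oxide could increase sodium entry, feeding the pump without altering it. To explain the whole effect, the extra influx would have to equal about a third of the control pump's sodium export. That is a substantial new leak in quiescent, voltage-clamped cells, where sodium channels are mostly closed or inactivated. I think it less likely than pump regulation, especially as phospholemman provides an established way to adjust the cardiac pump's sodium affinity.

I conclude that the nitric oxide donor stimulates the pump in a dose-related way at submaximal sodium, most likely by increasing its apparent sodium affinity, with no detectable change in maximal rate. In a cell at normal sodium levels, that should favour extrusion and lower intracellular sodium. The size of the affinity shift and the signalling pathway, including any role for phospholemman, remain undetermined by these measurements.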